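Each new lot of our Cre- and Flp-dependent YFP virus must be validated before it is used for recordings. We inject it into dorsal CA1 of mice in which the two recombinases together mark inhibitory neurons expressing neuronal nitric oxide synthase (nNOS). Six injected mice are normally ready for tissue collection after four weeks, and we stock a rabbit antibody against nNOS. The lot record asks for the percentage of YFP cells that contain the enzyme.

1. Fix briefly in 1% paraformaldehyde (PFA) in 0.1 M phosphate buffer, pH 7.4. Do not perfuse with 4%, which can hide about half the positive somata and make a good lot look leaky. Merely shortening a 4% post-fix may not help.
2. Pilot the timing, because no duration is validated. Decapitate under deep anesthesia and immerse hippocampal blocks at 4°C for one, two or four hours. Adopt the shortest time that preserves structure and YFP throughout.
3. Fix one block in 4% and stain it alongside, since the benefit may depend on our antibody.
4. Wash promptly to end fixation, then embed in agarose to support the soft tissue. Cut 50 µm sections and stain.
5. Score thin confocal planes. Pyramidal cells and their dendrites now stain too, so they can mimic overlap and cannot be negative controls.
6. Record 100 × double-positive somata / all YFP somata per mouse, with the fixation. This is a lower bound, because some cells stain only in their processes.
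7. Before rejecting a lot, examine injected mice lacking either recombinase, which test leak directly.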